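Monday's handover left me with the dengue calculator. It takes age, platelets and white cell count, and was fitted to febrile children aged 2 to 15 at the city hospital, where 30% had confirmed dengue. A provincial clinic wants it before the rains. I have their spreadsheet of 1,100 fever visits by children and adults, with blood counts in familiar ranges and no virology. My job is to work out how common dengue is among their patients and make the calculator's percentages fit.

Can the spreadsheet alone give me the prevalence? Not dependably. Expectation-maximisation (EM) would converge on a number, and confusion-matrix inversion would supply another, but both assume that counts within dengue and non-dengue patients are distributed identically at the two sites. Later presentation or a different mix of other fevers breaks that, and the methods magnify the difference. Being wrong by a fifth of the true value or more would be unsurprising, even with familiar-looking counts. The plain mean prediction may be less biased, but it is drawn towards 30% and can miss badly either way.

First I need to settle eligibility. Only ages 2 to 15 qualify, because a children's model may rank adults little better than chance.

Then comes the request that matters most, which is confirmatory testing of consecutive eligible children, including those with low scores. Using n = 3.84π(1 − π)/d² with a worst-case prevalence π of 0.5, a 95% margin d of 0.10 takes about 100 children, and 0.05 takes about 400. I will ask for 400.

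While the tests run, the output stays labelled uncalibrated. I will use the mean prediction as a placeholder and try prevalences from 15% to 60% to see which referrals change. EM gets a place only as a sensitivity check, as a tight bootstrap interval would say nothing about site bias.

Once I have π, each prediction p becomes q through logit(q) = logit(p) + logit(π) − logit(0.30), with logit(x) = ln[x/(1 − x)].

That shift can make the fit worse, so I will hold back some confirmed children and compare deviance and calibration plots with and without it. Remaining miscalibration means refitting the intercept and slope on logit(p), or retraining.

Finally, the clinic needs its own referral cut-off, since ours may unbalance sensitivity and specificity there. My π carries sampling error and will go stale when the rains arrive, so I will book a second round of testing now.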